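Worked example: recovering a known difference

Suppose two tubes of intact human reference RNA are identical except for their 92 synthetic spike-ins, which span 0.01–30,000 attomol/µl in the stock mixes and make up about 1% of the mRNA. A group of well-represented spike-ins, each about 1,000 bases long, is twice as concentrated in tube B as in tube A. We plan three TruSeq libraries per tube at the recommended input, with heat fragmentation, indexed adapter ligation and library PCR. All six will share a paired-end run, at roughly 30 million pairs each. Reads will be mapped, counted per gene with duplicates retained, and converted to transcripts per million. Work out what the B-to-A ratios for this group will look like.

I am comparing each spike-in with the same molecule in another tube, so its length, GC content and efficiency of capture, fragmentation and amplification should apply equally on both sides. Spike-ins can be recovered less efficiently than human mRNA during poly(A) selection, but with identical backgrounds and libraries prepared together, that should largely cancel, leaving some scatter between preparations.

I do wonder about keeping duplicates, since some will be PCR copies. To distort the ratio, amplification would have to favour a given sequence substantially more in one tube than the other. With intact RNA at the recommended input, the libraries should be complex, and PCR copies should accumulate roughly in proportion to starting abundance. Meanwhile, an abundant 1,000-base transcript has a limited set of likely fragment endpoints, so independent molecules can share coordinates even with paired reads. Without molecular identifiers, deduplication would discard those real observations, more so in B, and pull the ratio below two. Keeping them is the right choice.

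The TPM denominator is the other thing that might not cancel, because adding more of one group reduces every other transcript's share. But all the spike-ins together are only about 1% of the mRNA. Even doubling that whole amount would give a ratio of 2/1.01, or about 1.98, and differences in transcript length would still leave the correction very small.

At 1% of 30 million pairs, I expect roughly 300,000 spike-in pairs per library, perhaps fewer after selection. A well-represented member should collect hundreds to thousands or more, giving counting errors of a few percent across three libraries. I therefore expect the B-to-A ratios to cluster closely around 2, or a log2 ratio of 1, with individual values roughly between 1.8 and 2.2 and no meaningful systematic compression.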